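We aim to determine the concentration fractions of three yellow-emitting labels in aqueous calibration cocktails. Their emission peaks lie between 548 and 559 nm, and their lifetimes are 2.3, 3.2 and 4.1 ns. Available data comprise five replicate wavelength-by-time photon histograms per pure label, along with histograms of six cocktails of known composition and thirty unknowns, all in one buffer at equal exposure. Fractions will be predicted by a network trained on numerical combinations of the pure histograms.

Most analysts would begin by dividing each histogram by its overall maximum. That leaves the labels' slight spectral differences as the easiest thing to learn. Real cocktails can depart subtly from summed spectra, and the resulting errors may reach ten percentage points or more while synthetic tests look flawless. We will keep that version only as a comparator and use the following primary analysis.

1. We will remove background, keep 10 ns from each peak, and express references per unit concentration.
2. We will generate weighted sums over the full composition range, varying the replicates. Summing comes before channel scaling so that the fractions remain correct.
3. We will reject low-count wavelengths whose fitted lifetimes are unstable across replicates, then freeze that mask.
4. Most importantly, we will bring every remaining decay to about unit height, dividing by a smooth polynomial through that histogram's channel maxima.
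5. We will mask, scale and flatten measured cocktails in the same way.

The benefit is not established across instruments. The six known cocktails will therefore decide between the versions, with particular attention to any label that disappears.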